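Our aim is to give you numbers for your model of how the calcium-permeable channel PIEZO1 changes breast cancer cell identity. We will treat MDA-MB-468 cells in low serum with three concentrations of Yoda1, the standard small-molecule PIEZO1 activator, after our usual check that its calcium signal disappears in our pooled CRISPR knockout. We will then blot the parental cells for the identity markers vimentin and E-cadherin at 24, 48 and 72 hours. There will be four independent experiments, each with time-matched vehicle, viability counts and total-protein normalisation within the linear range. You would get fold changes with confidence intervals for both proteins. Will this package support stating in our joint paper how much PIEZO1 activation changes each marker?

Will the cells experience the same stimulus for three days? Probably not, because Yoda1 is poorly soluble, PIEZO1 inactivates, and cells adjust their calcium handling. However, even an early calcium pulse can launch a lasting transcriptional response. Fold changes reported against applied concentration and time remain meaningful, provided my model does not equate dose with constant channel activity.

Could low serum or increasing density move the markers on their own? Both could, but time-matched vehicle captures that background drift, and viability counts would expose substantial killing that selected one subpopulation. Measurement also looks sound, since linear-range normalisation and four independent experiments should give honest intervals.

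What, then, connects the protein changes to PIEZO1? The knockout check shows that the calcium signal, typically measured over minutes, needs the channel. Vimentin and E-cadherin levels reflect synthesis and degradation over days. During that time, a hydrophobic compound can partition into internal membranes, reach other proteins and provoke stress responses, none of which need produce an immediate calcium signal. Low serum also leaves less albumin to bind it. MDA-MB-468 cells readily raise vimentin under stresses such as hypoxia, so an unrelated stress could plausibly shift identity without killing them. In that case the calcium signal would still vanish in the knockout, and the parental blots could still show a tidy dose response. Nothing planned would separate that outcome from a true channel effect, because the knockout is never blotted.

As it stands, the package supports stating how much Yoda1 changes each marker. I am confident that attributing the whole change to PIEZO1 goes beyond these controls, though I cannot tell how large any off-target share would be. Results differ between labs, with Yoda1's slow effects often disappearing after PIEZO1 loss and sometimes partly persisting. I would add the existing knockout pool to the same blots, with matching doses, times and its own vehicle, and confirm that its calcium response is still absent at the passages used. The difference between parental and knockout log fold changes, with its interval, is the number for our paper.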